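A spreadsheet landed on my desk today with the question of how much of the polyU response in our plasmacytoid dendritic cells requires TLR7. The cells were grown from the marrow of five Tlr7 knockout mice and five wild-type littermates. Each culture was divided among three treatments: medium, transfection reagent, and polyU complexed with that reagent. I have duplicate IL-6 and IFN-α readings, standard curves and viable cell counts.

These cells and cytokines remind me of a difficulty with IRS661 experiments. When TLR7 is blocked with that oligonucleotide, the reference wells often receive a supposedly inactive 15-mer. It can provoke cytokine release itself and raise polyU-driven IL-6, making the blockade look larger than it is. That design calls for an equimolar scramble, validated on each readout with and without agonist.

Here, though, TLR7 was removed genetically. The reference is wild-type cells given the same treatments, and no well received an antagonist or a control oligo. The ordinary comparison between genotypes is right, and I can work with the data I have.

1. I will convert the readings to concentrations using the standard curves, flagging any outside the measurable range.
2. I will check that viable cell numbers are comparable between genotypes, since fewer cells would produce less cytokine.
3. I will average the duplicates to give one value per mouse, treatment and cytokine. The mouse is my independent unit.
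4. I will compare reagent alone with medium to see the delivery background. Then I will subtract each mouse's reagent-only value from its polyU value to obtain the response to the RNA.
5. For each cytokine, I will calculate the fraction lost as 1 − (mean knockout response / mean wild-type response). I will give a confidence interval based on variation among mice, accounting for culture day if they were processed in batches.
6. I will plot every mouse, showing IL-6 and IFN-α separately.

A fraction near one would mean that nearly all of that response requires TLR7. A knockout response clearly above background would point to some contribution from another route. I can write up either outcome without ordering anything new.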